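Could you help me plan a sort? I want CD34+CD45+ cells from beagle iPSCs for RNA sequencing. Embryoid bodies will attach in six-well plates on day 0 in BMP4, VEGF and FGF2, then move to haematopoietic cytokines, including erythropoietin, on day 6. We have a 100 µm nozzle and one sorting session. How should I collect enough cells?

You are taking one sample from a process that keeps moving. Intermediates can peak and disappear while the visible product is still building. In bacteria making the pigment pyomelanin, the precursor peaks at first colour and fades as cultures darken, probably through oxidation.

Your visible product is floating round cells. Wait until they are plentiful and you will sort mostly erythroid material, having missed your target.

In this dog protocol, the apparently primitive CD34+CD45+ cells are most evident on days 6–7, just as the cytokines go in, and can vanish by day 9. Nobody knows why. Aim for day 7, staggering platings so that cultures reach days 6, 7 and 8 at your session. Pool floating and gently dissociated adherent cells as a precaution, and add wells if you need more.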